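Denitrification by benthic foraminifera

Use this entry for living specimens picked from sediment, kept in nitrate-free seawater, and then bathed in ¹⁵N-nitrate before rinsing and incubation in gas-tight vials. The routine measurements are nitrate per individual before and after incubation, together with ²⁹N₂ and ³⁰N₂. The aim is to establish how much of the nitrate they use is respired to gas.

1. Set aside at least three pools of rinsed specimens as incubation begins. Nitrate acquired in the field can persist, leaving perhaps half the reserve unlabeled.
2. Extract each pool and measure f = ¹⁵N-nitrate / total nitrate, since the bath's purity cannot tell you this.
3. Add excess ²⁹N₂ to twice excess ³⁰N₂ to count the labeled atoms released.
4. Divide by f, then by total nitrate consumed, because skipping f omits nitrogen from unlabeled nitrate. This requires constant f, so exclude external nitrate.
5. Consider other fates only now, as an uncorrected deficit may just be unlabeled gas.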